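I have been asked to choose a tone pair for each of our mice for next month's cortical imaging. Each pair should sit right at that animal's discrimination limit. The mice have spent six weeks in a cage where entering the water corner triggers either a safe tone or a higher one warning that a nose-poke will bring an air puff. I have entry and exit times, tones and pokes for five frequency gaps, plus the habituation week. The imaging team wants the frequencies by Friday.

If I overestimate the thresholds, we will image pairs that the mice find easy. That could happen if I score every pokeless visit as withholding, because mice often dash through a corner with no apparent interest in water. Those dashes inflate false alarms as well as hits, and d′ shrinks.

So I'll first plot habituation visit lengths, split by poking. If there is a spike of brief, almost pokeless visits, I'll fix a cutoff just past it and remove everything shorter, whatever the tone or response.

For each mouse and gap, (pokeless visits + 0.5)/(visits + 1) gives H for warning visits and F for safe visits on the same days. The gap where d′ = z(H) − z(F) crosses 1 sets the pair, z being the inverse normal cumulative distribution.

Some quick exits may be flight from the warning, so I'll compare the fractions removed for each tone and distrust the filter if hits collapse. The team gets frequencies calculated with and without exclusion, with a flag on any mouse whose pair shifts much at neighbouring cutoffs.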